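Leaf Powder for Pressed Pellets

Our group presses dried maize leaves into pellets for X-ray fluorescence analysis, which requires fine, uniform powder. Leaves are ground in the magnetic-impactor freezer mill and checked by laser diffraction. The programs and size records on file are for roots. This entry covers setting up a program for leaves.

1. Weigh equal portions of one leaf batch at the routine load, because loading may shift the best setting.
2. Fix precooling at 5 minutes and grinding at four 3-minute cycles, with 1 minute of cooling between them, so that timing cannot confound the comparison.
3. Mill one portion each at 8, 10, 12 and 15 per second. This step matters most, because defaulting to the maximum can produce particles about twice the size achievable at a moderate rate.
4. Choose the lowest D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume share at diameter dᵢ. Review the 90th-percentile diameter too, since this mean emphasizes fines.
5. Only now explore cycles lasting 1 to 5 minutes, keeping the briefest that gives essentially the minimum size. Time comes later because a long run may not rescue an excessive rate.
6. Repeat the chosen and flanking rates with new portions, since the guidance comes from limited experience with root and leaves may differ.
7. Return to step 3 whenever the tissue, mass or vial changes, as the optimum may move.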